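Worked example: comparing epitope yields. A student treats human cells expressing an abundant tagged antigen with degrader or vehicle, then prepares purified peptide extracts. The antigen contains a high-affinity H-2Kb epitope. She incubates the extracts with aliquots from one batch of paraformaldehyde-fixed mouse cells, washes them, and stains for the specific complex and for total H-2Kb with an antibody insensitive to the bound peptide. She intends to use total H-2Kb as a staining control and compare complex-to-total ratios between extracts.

Before using a total as a reference, ask whether the treatment can change it. In living cells, acute degradation of an abundant antigen can supply enough strong peptides to bring more of the presenting allotype to the surface, although the evidence is limited to one macrophage line. In that setting, dividing by the total can hide part of the induction.

Here the stained cells were fixed before they met the extracts. They cannot synthesize, export or internalize class I, and every aliquot comes from the same batch. Added peptides can only occupy molecules already present. Total H-2Kb is therefore a sound control, and the student should proceed as planned.

She subtracts the complex signal of cells given antigen-free extract, divides by background-corrected total H-2Kb, and compares the ratios for extracts made from equal cell numbers. A dilution series confirms that loading is below saturation. A tube with an unusual total should be checked for a staining or handling error. A higher ratio with the degrader extract indicates that more loadable epitope was recovered.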